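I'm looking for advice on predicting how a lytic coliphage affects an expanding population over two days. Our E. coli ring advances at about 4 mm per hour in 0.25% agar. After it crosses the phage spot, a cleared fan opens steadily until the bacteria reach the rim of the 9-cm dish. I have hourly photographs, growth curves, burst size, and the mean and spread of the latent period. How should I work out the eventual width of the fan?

Measure over a longer distance before projecting anything. Killing spares attractant, which bends the gradient toward the fan's interior. The flanks can turn inward and reunite, leaving only a narrow traveling infection. Allow a day or more and on the order of 15 cm.

1. Passage cells from the leading edge until their speed stabilizes, since faster mutants distort fronts.
2. Inoculate near a corner of a 24-cm plate, put phage about 2 cm ahead, and cover with mineral oil against evaporation. Stay within 0.2–0.3% agar, as stiffer gels can disrupt transport.
3. Titrate the phage, because anywhere from a few particles to around ten thousand may be needed.
4. Image for about 48 hours. Subtract consecutive frames to separate advance from lysis behind it.
5. Plot gap width at the front. Require both a plateau and matching infection and front speeds before calling it steady.

Then build a reaction-diffusion-advection model.

6. Give nutrient R and attractant a separate fields, and divide infection into L ≈ 1/CV² sequential stages, where CV is the latent period's standard deviation divided by its mean. These choices matter most, since one combined resource or one exponential stage can falsely keep the fan open.
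7. Set f = R/(R+K), with K the growth half-saturation constant. Use lysis rate ηf and burst size 1+βf, with η and β setting the nutrient-rich values, so clearing slows behind the front.
8. Let infected cells swim and consume without dividing. Use drift χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ is chemotactic responsiveness and a₋ and a₊ are the sensing limits.
9. Smoothly turn off phage reactions below one virion per grid cell to prevent spurious seeding.
10. Fit χ and bacterial diffusion to front speed, check successive shapes, and predict another geometry without refitting.

Transport appears to require infected cells to keep most of their responsiveness, though that rests on simulation. This plan covers days on uniform agar and leaves out resistance evolution.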